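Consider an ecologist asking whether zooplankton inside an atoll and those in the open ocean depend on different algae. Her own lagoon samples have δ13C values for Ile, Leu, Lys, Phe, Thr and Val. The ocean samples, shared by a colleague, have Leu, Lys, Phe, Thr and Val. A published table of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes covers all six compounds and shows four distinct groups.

Most people would keep the five shared amino acids and trust the published separation. That discards isoleucine, without which diatoms and prasinophytes can overlap. If lagoon animals rely on one and ocean animals on the other, the difference may disappear while the software still labels every sample. Compounds are not interchangeable: omitting lysine instead can leave all four groups distinct.

This behaviour is known from a single library, so test it. Subtract each culture's six-compound mean from its values, drop one redundant centred column, and fit a linear discriminant analysis. Repeat from the raw values using only the shared five. Compare the leave-one-out confusion matrices, particularly diatoms called prasinophytes and the reverse. Good overall accuracy can coexist with one merged pair.

If the pair merges, ask the colleague for isoleucine values or spare material. If neither exists, report a pooled source, and address the habitat question by comparing individual amino acids between lagoon and ocean animals, all centred over the same five. Phe, Thr and Lys are sensible starting points.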